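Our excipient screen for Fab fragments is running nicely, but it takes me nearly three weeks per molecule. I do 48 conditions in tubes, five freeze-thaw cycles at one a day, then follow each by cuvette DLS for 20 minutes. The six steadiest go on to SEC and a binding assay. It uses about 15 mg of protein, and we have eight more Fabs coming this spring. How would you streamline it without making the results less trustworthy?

I'd move the screen into plates and replace the 20-minute DLS runs with soluble protein recovery and short endpoint reads, keeping SEC and binding as the final test. DLS currently costs you 16 hours per molecule, and the cycling another week. About a week per Fab is realistic.

- Use 50 µL per well in sealed polypropylene PCR plates. At 1 mg/mL, 48 conditions in duplicate take about 5 mg. Keep your usual concentration if it differs, since it affects freezing damage.
- Run two or three cycles a day, with at least an hour at your usual freezing temperature and a consistent, complete thaw. Randomize positions and avoid stacking plates, because edges freeze differently.
- Read turbidity at 350 nm in a UV-transparent plate, then spin a portion hard and compare its supernatant A280 with unfrozen material to eliminate failures. A sample that has already precipitated can look perfectly steady by DLS if its aggregates have stopped growing, so your six steadiest may not be the six best protected.
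- Run plate DLS on unspun portions of the survivors, at a fixed time after thawing and again the next day to catch slow growth. Look for large particles in the intensity distribution from the first read. Without a plate instrument, two minutes each in the cuvette on the best dozen will do.
- Rank by recovery and change from unfrozen material, then send the best six to SEC and binding. Include an unprotected control and a known good formulation on every plate.

Before switching, run one or two previously screened Fabs this way and check that conditions confirmed by SEC and binding still pass and the known failures still fail. The ranking may shift, since recovery and steadiness measure different things. Small volumes and short holds can be gentler, so if everything passes, add cycles or slow the freezing. Confirm each Fab's final two formulations in the real storage container and volume, using your original schedule while the next screen runs.

If the first three Fabs favor similar conditions, cut to 16 to 24 for the rest, keeping the full panel for difficult molecules. If you have an SEC autosampler, overnight runs on all survivors are a good alternative to DLS and detect dimers better. Compare peak area with unfrozen material too, since percent monomer misses precipitated protein.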